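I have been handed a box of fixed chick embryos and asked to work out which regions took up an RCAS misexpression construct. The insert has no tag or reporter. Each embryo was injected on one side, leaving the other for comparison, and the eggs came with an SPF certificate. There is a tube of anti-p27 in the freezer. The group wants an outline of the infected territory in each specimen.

What I need is a marker that only the vector can supply, and p27 fails that test. Chick embryos often make Gag from inherited proviruses, whatever the certificate says. The patches can resemble infected clones, and they vary among siblings. A clean sibling cannot vouch for my specimen, and a clean opposite side cannot rule out a local patch.

The envelope does distinguish them, since those proviruses are subgroup E. My first job is to read the construct map. If the vector is A or B, I will look for the matching chicken anti-envelope serum. For other subgroups, or if no serum is available, I will hybridize against the subgroup-specific regions of gp85. A subgroup E vector would defeat both approaches.

With serum, I will stain cryosections overnight at 4°C and follow with fluorescent anti-chicken IgY. I must first titrate on infected and uninjected tissue, and omit the primary on one slide because embryos contain IgY. Ideally I will find uninjected Gag-positive tissue and confirm that it is envelope-negative. Then I will draw outlines from envelope signal and check transgene expression separately.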